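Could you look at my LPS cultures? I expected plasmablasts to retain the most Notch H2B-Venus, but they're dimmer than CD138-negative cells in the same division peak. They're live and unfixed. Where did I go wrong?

You probably didn't go wrong anywhere. B cells tend to become H2B-Venus-low as they gain CD138, even at equal division number, so brightness can underestimate a plasmablast's past Notch signaling. Differentiating cells shut down Notch2 expression, and may also lose existing Venus through chromatin reorganization or faster degradation, though neither route is established.

Comparing within a division peak roughly controls for dilution, but not for extra loss, new synthesis or starting brightness. Marginal zone cells include the brightest B cells, yet about half are already dim despite high levels of the Notch target Hes1. These appear more primed to differentiate, so some of your plasmablasts may have started dim.

I'd make one check in your existing files. The last dye peak often hides several generations, and plasmablasts tend to be the most divided cells within it. Repeat the comparison in well-resolved peaks on tight singlets, confirming that both groups have similar dye medians. If the gap vanishes, extra division explains it. If the Venus-low fraction still rises with CD138, and compensation between CD138 and Venus looks right, I'd believe it.

To separate dim founders from accelerated loss, sort Venus-high and Venus-low cells before adding LPS, then compare CD138 frequency and Venus per division on days 2, 3 and 4. Sort within the follicular and marginal zone subsets separately, since marginal zone cells differentiate faster. Include a reporter-negative culture, because autofluorescence rises as cells enlarge. Dilution alone predicts a background-subtracted signal of F0/2^n after n divisions, where F0 is the starting value. Lower values suggest extra loss, and higher values new synthesis. Use only generations whose predicted signal exceeds background.

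To test for continued signaling, add a gamma-secretase inhibitor such as 10 µM DAPT from the start, alongside a DMSO control. If CD138-negative cells fall toward the plasmablast level at matched divisions, ongoing Notch activity contributes to the gap. If they don't, which is plausible with so little ligand in LPS cultures, extra loss, starting brightness or Notch-independent reporter expression is more likely. Hes1 and Dtx1 qPCR on sorted bright and dim cells gives a separate check on current activity, though other pathways also regulate these genes.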